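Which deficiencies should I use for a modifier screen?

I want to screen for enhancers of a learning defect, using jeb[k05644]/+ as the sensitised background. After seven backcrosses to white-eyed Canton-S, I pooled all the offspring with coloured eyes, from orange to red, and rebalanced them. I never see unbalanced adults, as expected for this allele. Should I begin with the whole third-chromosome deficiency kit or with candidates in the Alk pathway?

Split that pool first, or some screening crosses may contain no jeb allele. In this stock, orange marks the intended insertion and red marks a second one. Each is homozygous lethal, so your balancer observation fits either.

Breed single flies of every shade, then PCR each founder with one primer in jeb and one in the transposon. Keep a positive line whose carriers stay uniformly coloured, and reconfirm it before screening. Don't substitute "expression differs from control" for genotyping: the unwanted line can overexpress jeb, and the real reduction is modest. The colour assignment is specific to this stock.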